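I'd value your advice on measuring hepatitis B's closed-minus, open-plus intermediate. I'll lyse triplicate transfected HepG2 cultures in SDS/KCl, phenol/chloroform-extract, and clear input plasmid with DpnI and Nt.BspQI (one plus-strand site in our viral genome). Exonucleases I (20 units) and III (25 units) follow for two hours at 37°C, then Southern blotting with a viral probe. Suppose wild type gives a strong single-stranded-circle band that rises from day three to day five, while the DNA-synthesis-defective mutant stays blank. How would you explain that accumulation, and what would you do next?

Exonuclease III digests a duplex strand from a nick or 3′ end, and exonuclease I removes linear single strands, so closed strands survive. Your extraction recovers covalently closed circular DNA (cccDNA) along with any intermediate. Nt.BspQI then nicks its plus strand, and exonuclease III removes that strand, leaving exactly the minus-strand circle you want to measure.

I might otherwise wonder about occasional nicks from handling, but this enzyme will convert essentially all the cccDNA. The blank mutant shows that the signal needs viral DNA synthesis, which is true of both species. The rise could therefore be ordinary cccDNA accumulation, and you can't assign it to the intermediate.

I'd split each extract and digest with and without Nt.BspQI, keeping DpnI and the exonucleases to clear plasmid. Blot with strand-specific probes, and process purified cccDNA alongside to measure conversion during handling. Random nicking should give circles of both polarities in similar amounts. An excess of minus-strand circles without Nt.BspQI, above that control, would be your evidence for the intermediate.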